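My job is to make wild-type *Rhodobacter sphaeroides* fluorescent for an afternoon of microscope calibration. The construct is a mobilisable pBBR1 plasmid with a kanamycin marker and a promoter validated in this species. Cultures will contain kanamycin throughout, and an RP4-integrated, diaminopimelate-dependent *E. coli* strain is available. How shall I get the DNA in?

Silent cargo would be the usual concern, but this promoter is validated. Moving DNA into this host does remind me that complete-looking delivery systems can disappoint. Triparental Tn7 mating can leave its plates empty, and calls for an extra helper strain or transposase expressed beforehand.

That failure, however, concerns two suicide plasmids that must arrive and achieve an insertion before being lost. My single plasmid replicates in *Rhodobacter*, needs no transposase, and is routinely conjugated into it. An ordinary two-strain mating will do. I'll transform the donor, spot it with the recipient on diaminopimelate agar overnight at 30°C, select on kanamycin without the supplement, and restreak a fluorescent colony.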